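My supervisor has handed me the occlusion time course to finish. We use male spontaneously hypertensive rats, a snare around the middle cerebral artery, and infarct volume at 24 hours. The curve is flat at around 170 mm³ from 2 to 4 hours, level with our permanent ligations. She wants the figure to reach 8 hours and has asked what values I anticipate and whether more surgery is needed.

Extending the flat line would assume that restored flow can only help or do nothing. It can also injure, and that can start hours after the benefit ends with no hint in the earlier points. Leakage through a damaged blood-brain barrier might explain it, though that is unproven.

My working prediction at 6 hours is therefore 1.5 × 170, or about 255 mm³. I have no basis for numbers at 5 or 8 hours, so those need pilots. Even the 6-hour figure needs testing here, since its support is narrow and reports from other groups conflict.

So we do need more surgery. I will run those three times alongside fresh permanent ligations, keeping anesthesia and feeding alike. Every brain comes out 24 hours after the snare is tightened, and I will calculate volume indirectly from surviving tissue and record swelling too. If the late groups sit on the plateau, I will verify that their arteries really reopened. If they rise above it, the legend will say that residual edema may contribute and lasting tissue loss is unknown.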